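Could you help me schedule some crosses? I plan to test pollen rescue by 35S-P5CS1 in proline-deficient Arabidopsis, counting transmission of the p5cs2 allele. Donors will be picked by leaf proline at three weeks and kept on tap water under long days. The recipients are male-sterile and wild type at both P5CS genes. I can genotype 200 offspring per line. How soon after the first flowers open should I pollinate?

Accidental selfing is the usual worry in a transmission test, but your male-sterile recipients take care of that. What affects your calendar is the gap between qualifying the donors and using them. An activity measured early in development may be gone by the stage that matters, and then extra replicates only make a misleading negative more precise.

Your donors qualify as rosettes, yet 35S-driven P5CS can shut down around flowering, apparently by silencing, with proline dropping to about the untransformed mutant's level. Transmission would stay near zero, and you would conclude that a supply from neighbouring tissue is useless when there had been no extra supply. Rejecting the affected lines could cost you every donor.

Build a treatment period into the schedule. From the onset of flowering until the last cross is finished, water twice weekly with 100 mM NaCl (5.84 g per liter). This can return floral proline to roughly the unstressed wild-type level without evidently making the pollen worse, though the evidence is limited and the mechanism unknown. Raise wild-type, mutant and transgenic donors with and without salt, and reduce the dose if wild-type pollen turns abnormal. Pass over the earliest flowers, which formed before treatment. Pollinate with those that developed under salt, once at least three inflorescence samples per group show the salted transgenics well above salted mutants in proline and close to unstressed wild type.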